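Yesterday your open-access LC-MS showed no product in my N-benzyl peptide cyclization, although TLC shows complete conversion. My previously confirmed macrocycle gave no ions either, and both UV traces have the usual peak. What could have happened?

The likeliest explanation is a fault on the mass spectrometer side. Your confirmed macrocycle also gave no ions, so yesterday's run says nothing against your cyclization. The normal UV peaks show that injection and chromatography were working.

The spray may have failed through a blocked needle, a leak after the UV detector or lost nitrogen, or the MS may have been in standby. Alternatively, the method may have diverted your peak to waste or used the wrong polarity or mass range. A dirty source or suppression from leftover TFA is less likely to remove the signal entirely.

Open the raw spectra first. If even the usual background ions are missing, suspect the spray, gas or voltages. If the background is normal, compare the method and divert times with your last good run, and look for sodium adducts and doubly charged ions.

Please send the facility staff both file names and run times so the source can be checked with a standard, and leave any unblocking to them. Then inject your known macrocycle, followed by the reaction sample once the control gives ions. If it's urgent, use another instrument or MALDI.

Meanwhile, work up the reaction as usual and store it cold. On the rerun, check the isotope spacing, since a doubly charged cyclic dimer has the same m/z as your singly charged product.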